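A bacterial genome annotator would naturally assume that a gene overlapping a predicted RNA is spurious. I read that the program Prokka drops such genes by default, even when the RNA is doubtful and on the opposite strand. A real enzyme can thus appear to be missing.

Maize geneticists tracing a mutation that restores pollen fertility may require it in every fertile descendant. But crosses also select new restoring mutations elsewhere, so one exceptional plant can eliminate the right gene. In both cases, something usually true becomes compulsory before anyone examines the candidates.

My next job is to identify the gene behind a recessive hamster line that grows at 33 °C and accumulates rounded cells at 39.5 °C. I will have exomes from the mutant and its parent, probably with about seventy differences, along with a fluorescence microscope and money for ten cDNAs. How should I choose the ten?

Cutting seventy to ten invites my own compulsory description, and whatever lies outside it will go untested. Mine would be "an unstable missense protein from an essential gene." Like the overlap rule, it would erase a whole class, possibly leaving me with ten plausible failures. Tolerating a few exceptions, as in maize, won't be enough, because I need different criteria.

Temperature sensitivity can come from total loss of a gene required only when cells are hot. So I will keep stops, frameshifts and canonical splice changes among the new homozygous or hemizygous variants, and won't hold dispensability at 37 °C against any gene. After a day at each temperature, I will stain DNA, tubulin and actin, then rank by the process that fails. The best matches from both mechanisms get places first. I will believe a gene when wild-type cDNA rescues and mutant cDNA doesn't.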